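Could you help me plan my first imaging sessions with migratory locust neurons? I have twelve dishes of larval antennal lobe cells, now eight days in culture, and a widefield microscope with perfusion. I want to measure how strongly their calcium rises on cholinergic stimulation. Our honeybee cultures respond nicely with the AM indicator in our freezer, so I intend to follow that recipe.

Spend your first dishes on choosing the dye. Locust neurons in culture quickly compartmentalize and export several common AM indicators, so the bee recipe may leave too little in the cytosol to measure. The evidence is qualitative and from one laboratory, so test your stock beside Cal-520 AM, which should be your default.

Wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, then incubate in that medium with 8 µM Cal-520 AM for 90 minutes at 30 °C. Watch both dyes for a whole session. Speckles suggest trapping, and dimming in unlit fields suggests export.

Give 5 µM calcimycin early to some dishes and late to others. This ionophore bypasses receptors, so a feeble rise implicates the dye. If only the late rise is feeble, shorten the session or revise the loading.

Once a dye passes, record under dim light and constant perfusion. Collect 10 minutes of baseline, apply 10 µM carbachol for 1 minute, and wash for 9. Finish with calcimycin and express responses relative to its peak.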